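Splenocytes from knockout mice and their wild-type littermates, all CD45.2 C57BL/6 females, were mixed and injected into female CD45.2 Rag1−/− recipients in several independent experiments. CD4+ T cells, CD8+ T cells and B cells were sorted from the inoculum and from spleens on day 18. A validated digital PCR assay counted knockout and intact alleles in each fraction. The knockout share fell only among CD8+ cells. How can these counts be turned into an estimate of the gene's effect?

Most people would first divide the harvest ratio by the input ratio, and here that is correct.

Within a lineage, suppose that K knockout cells and W wild-type cells are injected. Engraftment, division and death multiply both numbers by a shared factor, s. The knockout cells also carry a gene factor, g, and a factor b for any other difference between donors. The harvest ratio is Ksgb/(Ws), and dividing by K/W leaves gb.

The factor b matters when CD45.1 cells compete with CD45.2 cells in CD45.2 Rag1−/− hosts. Wild-type CD45.1 CD8+ cells can then lead by two- to tenfold while other lineages stay level, so b must be measured with a matched pair of wild-type donors.

These donors, however, are CD45.2 littermates distinguished by the targeted allele itself. There is no congenic difference, so take b as 1:

log2(g) = log2[(knockout/intact at harvest)/(knockout/intact at input)].

Calculate this for each recipient and lineage, and report the mean and confidence interval with experiment as a block. A CD8+ interval wholly below zero supports a competitive defect caused by the knockout.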